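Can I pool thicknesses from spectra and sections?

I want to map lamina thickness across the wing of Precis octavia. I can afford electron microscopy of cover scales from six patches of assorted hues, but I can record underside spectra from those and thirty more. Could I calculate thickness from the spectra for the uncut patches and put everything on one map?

Best answer: Sections give thickness from an image, while spectra give it through an ideal film model. Precis spectra can sit roughly 60 nm redward of that model, making fitted values about 20 nm thicker, so pooling could create false patterns.

Labs' results differ, so compare both methods on your six patches after verifying both instruments with a reference film. Only if the gap is consistent, fit an offset on four. This fix is unproven and cannot reveal true thickness. Report both estimates, and use the offset only if it improves agreement on the remaining two.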